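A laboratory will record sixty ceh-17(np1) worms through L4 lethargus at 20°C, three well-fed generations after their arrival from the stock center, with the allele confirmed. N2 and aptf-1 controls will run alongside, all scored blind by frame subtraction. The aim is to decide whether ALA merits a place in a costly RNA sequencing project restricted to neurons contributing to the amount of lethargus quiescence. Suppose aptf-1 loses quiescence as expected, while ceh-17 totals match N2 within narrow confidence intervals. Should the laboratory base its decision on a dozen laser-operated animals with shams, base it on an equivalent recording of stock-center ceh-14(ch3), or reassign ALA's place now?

The ceh-17 gene encodes a transcription factor needed for normal ALA axon growth and for part of the neuron's gene expression. In the mutant, ALA is still present, so the recording tests an impaired cell, while the sequencing decision concerns whether the cell contributes at all.

Had the mutants lost quiescence, the cause could have been ALA, the SIA neurons that also express ceh-17, or a background mutation. The match to N2 likewise has several possible sources. An assay unable to detect lost quiescence is ruled out by aptf-1, and sampling noise by sixty animals and narrow intervals. Genotyping, three fed generations and blind scoring make a wrong strain, recent starvation and observer bias implausible. What remains is that a partly differentiated ALA may still do its job in lethargus. A shortened axon need not prevent secretion in the head, and failure in stress-induced sleep would not establish that every output is lost. A dispensable neuron and a sufficiently functional one would give the same totals, however precisely measured, so reassigning the place now would be premature.

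Recording ceh-14(ch3) offers large numbers and a more severe disruption of ALA differentiation, but it also leaves the cell in place. Normal totals would retain the same ambiguity, while reduced totals could arise from the other neurons that need ceh-14 or from the stock's background. Neither outcome would settle the matter.

Laser ablation removes the cell itself. Reduced quiescence could reflect anesthesia or handling, but the shams control for those. Unchanged quiescence could reflect a surviving ALA, so the kills need verification. A dozen animals also risk missing a small contribution, though they can reveal a substantial one, and greater numbers of mutants would not remove the doubt about residual function.

The laboratory should base its decision on the laser-operated animals and shams, confirming ALA's loss in each operated worm and replacing any failures. If ablation shifts total quiescence clearly relative to shams, ALA keeps its place; otherwise, the place should be reassigned.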